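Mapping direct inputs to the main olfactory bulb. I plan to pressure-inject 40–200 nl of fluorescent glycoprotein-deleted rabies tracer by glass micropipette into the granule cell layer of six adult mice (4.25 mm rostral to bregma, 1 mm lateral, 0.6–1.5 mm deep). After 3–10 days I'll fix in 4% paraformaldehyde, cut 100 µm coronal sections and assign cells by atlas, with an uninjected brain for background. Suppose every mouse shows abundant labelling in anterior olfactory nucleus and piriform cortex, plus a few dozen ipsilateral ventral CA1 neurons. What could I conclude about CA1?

Glycoprotein-deleted rabies enters axon terminals and travels back to their cell bodies, but cannot spread onward without a supplied glycoprotein. The CA1 neurons therefore cannot have been labelled through the abundant cells in the anterior olfactory nucleus or piriform cortex, even after ten days. The real question is where their axons met the tracer.

One possibility is spill into the accessory olfactory bulb, which lies at the dorsal rear of the main bulb. A volume of 40–200 nl corresponds to a sphere of roughly 0.2–0.35 mm radius, or up to about 0.6 mm if confined to extracellular space, and large virions diffuse poorly beyond the injected fluid. The largest injections might graze the accessory bulb. To explain the result, however, spill would have to occur in all six mice, including those given small volumes, and reach a CA1 projection there. The accessory bulb's characteristic inputs come from the vomeronasal amygdala and bed nucleus of the stria terminalis, so this is an unlikely source of consistent CA1 labelling.

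Spill into the anterior olfactory nucleus would matter more, because ventral CA1 does project there. That nucleus lies further back and deeper, however, roughly a millimetre from these coordinates. Reflux would run up the pipette track, away from it. Labelled cells in the nucleus are expected from its own projection to the bulb and are no sign of leakage. Inspection of the injection sites in the same sections can confirm confinement.

The supported conclusion is that a small population of ipsilateral ventral CA1 neurons projects directly to the main olfactory bulb, most likely to the granule cell layer or its immediate surroundings. The few dozen cells are a sample limited by injection size and uptake, and do not establish the projection's full size, its synaptic strength or the cell types it contacts.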